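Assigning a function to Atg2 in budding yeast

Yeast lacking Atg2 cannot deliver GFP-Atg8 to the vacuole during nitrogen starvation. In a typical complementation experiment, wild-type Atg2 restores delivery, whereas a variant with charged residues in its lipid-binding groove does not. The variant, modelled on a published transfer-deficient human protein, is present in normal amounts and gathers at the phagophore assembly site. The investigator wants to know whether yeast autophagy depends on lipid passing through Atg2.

Test whether the variant still tethers two membranes before attributing its failure to transfer. Atg2 does both jobs, and a protein can reach the assembly site without capturing a second membrane. Several transfer-deficient human ATG2A mutants reportedly tether poorly. That evidence is one brief, unquantified in vitro observation, so the yeast variant needs its own test.

Purify the variant and wild type, and compare how well each makes bead-bound membranes capture fluorescent liposomes. Titrate the protein, because saturation can hide a defect, and include a no-protein control for unaided binding. Then measure transfer by dye dequenching with matched lipids, vesicle sizes and binding partners. A bulk transfer assay alone is insufficient, since weaker tethering also lowers its signal.

Preserved tethering, together with lost transfer and lost rescue, supports a requirement for transfer. If tethering is impaired or untested, conclude that the residues are needed for a function beyond targeting, and state that a tethering defect cannot be excluded. This leaves the role of transfer open, without showing it to be dispensable.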